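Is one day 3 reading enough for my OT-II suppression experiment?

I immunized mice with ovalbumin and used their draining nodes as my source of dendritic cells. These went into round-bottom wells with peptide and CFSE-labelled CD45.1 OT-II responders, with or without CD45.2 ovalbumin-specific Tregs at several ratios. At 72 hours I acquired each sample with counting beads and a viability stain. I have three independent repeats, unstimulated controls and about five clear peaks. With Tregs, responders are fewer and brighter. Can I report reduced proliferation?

Yes. A single harvest becomes misleading when responders divide in the lymph node of a living animal. Divided cells emigrate in controls, while antigen-specific Tregs appear to retain them, so a suppressed node can look more active. That experiment needs consecutive days and counts from node, spleen and target tissue. Your responders divided in wells, which they could not leave, so the usual endpoint analysis applies.

1. Gate live, single CD4 cells and select the CD45.1 responders. Exclude the Tregs carefully, because unlabelled cells can pass for highly divided ones.

2. Locate generation zero using the unstimulated control. Confirm that stimulated responders without Tregs divided well and that their dimmest peak remains above autofluorescence.

3. Fit the peaks with consistent settings and record Nᵢ, the number of cells in generation i. Five peaks is comfortably within the range of the dye.

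4. Calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ). The denominator converts the recovered cells back into their precursors, so a value of 1 means no division. Leave out the index for any sample with too few undivided or divided cells to fit.

5. Calculate responders per well by multiplying responder events by beads added and dividing by bead events.

6. Compare the dead fraction of responders between conditions, looking before your live gate. If it rises with Tregs, death may account for some of the lower yield, and Annexin V would be useful in a repeat.

7. Plot index and count against Treg ratio. Average any replicate wells, then compare each ratio with the Treg-free condition from the same run, treating the three repeats as your independent observations.

A lower index and fewer responders with similar viability support reduced proliferation in this culture. You can report that from the 72-hour data you already have.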